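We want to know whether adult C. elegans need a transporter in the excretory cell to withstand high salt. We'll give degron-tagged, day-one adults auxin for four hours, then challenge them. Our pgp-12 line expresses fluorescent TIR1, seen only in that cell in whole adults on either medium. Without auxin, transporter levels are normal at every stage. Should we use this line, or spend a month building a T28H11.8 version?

Best answer: Use the line you have. You are trusting a promoter to confine a manipulation, which goes wrong when it is also active in unexamined cells during the period that matters. Their contribution then gets assigned to your target. Indeed, pgp-12 drives expression in other embryonic tissues, so rescuing a hatching phenotype with it can't establish cell autonomy.

Your depletion, however, begins when adults meet auxin. Whatever TIR1 the embryos make leaves the transporter at normal levels, and you have already seen where TIR1 is at the age and under the conditions of the assay. A new driver would remove no ambiguity. Run the salt challenge with your pgp-12 line and the usual auxin and solvent controls.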